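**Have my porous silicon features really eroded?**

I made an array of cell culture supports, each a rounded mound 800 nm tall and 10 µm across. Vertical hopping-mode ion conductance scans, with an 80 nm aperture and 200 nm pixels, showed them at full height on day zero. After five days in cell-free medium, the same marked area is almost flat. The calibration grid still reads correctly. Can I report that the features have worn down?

These images are built by logging where the descending pipette's current falls to its setpoint. Sharp needles with nearly vertical walls can escape detection because they scarcely obstruct the current before the pipette reaches the substrate.

Your mounds, however, are 10 µm wide and only 800 nm tall. Such gentle slopes readily stop a vertical pipette, and each mound spans fifty pixels. So yes, the flattening is real. Keep your setup, level both scans against the surrounding floor, and report each mound's height loss with its measurement uncertainty.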